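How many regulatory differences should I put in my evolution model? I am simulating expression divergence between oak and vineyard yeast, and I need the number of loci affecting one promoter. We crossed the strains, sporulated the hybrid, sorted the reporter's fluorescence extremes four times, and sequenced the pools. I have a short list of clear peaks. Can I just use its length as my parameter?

Neighboring alleles usually stay together through one meiosis, so opposing effects cancel and your count is probably low. Repeated sorting cannot separate them.

Remap before fixing that parameter. Starting with unsorted spores, do two rounds of random bulk mating and sporulation, keeping populations large and unselected. Only then sort and sequence the 5% tails, once if time is tight. Expect more peaks and narrower ones, but treat the count as a lower bound.

Experience varies between labs, so verify the improvement against a one-meiosis map with equal sorting and false discovery rate.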